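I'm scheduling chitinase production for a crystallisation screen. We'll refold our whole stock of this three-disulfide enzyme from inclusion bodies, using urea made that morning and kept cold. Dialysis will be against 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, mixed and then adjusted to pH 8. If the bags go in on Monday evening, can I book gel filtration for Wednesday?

Carbamylation is the familiar worry before crystallisation, but fresh, cold urea keeps it low. Your timetable depends more on a step that reverses something an additive does. Such steps look like housekeeping, yet the change being reversed may be doing useful work.

Your acid will cancel the free base's rise to about pH 10–10.5, which may help keep folding chains apart. Wednesday could then find most of your stock in a pellet. This rests on qualitative evidence from a single chitinase, so give the first week to a pilot.

On Monday, set the phosphate and salt to 8.0, add 8.71 g/L free base afterwards, and record the cold pH without correcting it. Run one small bag in that, and others in portions titrated to 9 and 8. Change the baths after about 16 hours and allow 6–12 more. Promptly compare total activity at a common pH, then test an aliquot of the winner in your column buffer. Book gel filtration for the following week, after refolding the bulk in the winning condition.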